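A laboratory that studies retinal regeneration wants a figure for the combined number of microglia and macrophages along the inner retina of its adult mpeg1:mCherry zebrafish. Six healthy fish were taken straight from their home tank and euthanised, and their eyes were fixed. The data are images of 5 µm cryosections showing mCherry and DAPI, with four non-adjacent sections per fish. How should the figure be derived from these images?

Begin with how a cell becomes a count. Suppose that a stretch of section contains N microglia and macrophages, and that a fraction p of them show detectable reporter. The number of red cells is then R = p × N. Counting red cells recovers N whenever p is close to 1.

That condition fails in the first days after a tissue-destroying lesion such as ouabain injection. Many apparent macrophages then lack mCherry, possibly because new arrivals are slow to express it or activated cells reduce it. With p unknown, one would have to count L-plastin-positive cells regardless of reporter and check their identity with Mpx and H&E.

These fish, however, went from their home tank to fixation without a lesion. In uninjured retina, essentially every L-plastin-positive leukocyte expresses mpeg1:mCherry. Thus p is approximately 1, R is approximately N, and the existing images are sufficient. The remaining steps follow from that.

1. Define a consistent region by outlining the inner retina from the base of the outer nuclear layer to the base of the ganglion cell layer. This also excludes the photoreceptors, whose red autofluorescence could be mistaken for signal.
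2. Obtain R by counting intact DAPI nuclei surrounded by mCherry-positive cytoplasm. One ramified cell can leave several fragments in a thin section, so processes without a nucleus are not counted.
3. Measure the length L in µm along the base of the outer nuclear layer. Longer stretches hold more cells, so R must be scaled by L.
4. Calculate cells per 100 µm as 100 × R / L for each section.
5. Average the four sections within each fish, because they sample the same animal. Report the mean and spread of the six fish values.

The result is the required estimate for 5 µm sections, with no correction or additional stain.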